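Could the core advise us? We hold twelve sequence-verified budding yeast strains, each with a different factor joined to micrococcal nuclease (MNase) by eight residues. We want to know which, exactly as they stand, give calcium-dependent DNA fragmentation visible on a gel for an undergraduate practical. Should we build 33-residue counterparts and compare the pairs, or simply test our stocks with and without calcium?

Mislabelled stocks would be most people's concern, but your sequencing covers that.

These fusions signal only when a second event follows the first, which ordinarily invites false negatives. Plant virus surveys based on small RNAs can miss infections, possibly because the host's silencing response is feeble. Here, a short linker can leave a bound factor unable to cut, probably for lack of reach, without necessarily sharpening anything. For mapping, we'd use about 33 residues including the epitope, choose the terminus for directionality, call sites at 30 seconds and validate late, poor-motif peaks.

But the error arises only when you infer binding from cutting, and cutting itself is what you want. Some strains may well bind without cleaving, and they're unsuitable for your class either way. Skip the longer linkers, test your stocks, and keep those giving clear fragmentation.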